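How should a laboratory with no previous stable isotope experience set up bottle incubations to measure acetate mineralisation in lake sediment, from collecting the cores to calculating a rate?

Use uniformly labelled ¹³C-acetate and let an isotope facility do the measurements, agreeing vials beforehand.

- Collect three cores, keep them cool, and slice under nitrogen.
- Mix 1:1 with anoxic lake water. Seal 40 ml in 120 ml serum bottles under nitrogen and rest overnight, dark, at lake temperature.
- Add about 10 µM label to triplicates, including unlabelled and autoclaved controls.
- Sample at 0, 0.5, 1, 2 and 4 hours, piloting the timing first. Filter water (0.2 µm) into full, gastight vials and refrigerate. Freeze another 2 ml to measure remaining labelled acetate. Save headspace for methane.
- Multiply each dissolved inorganic carbon, headspace CO₂ and methane pool by its excess ¹³C atom fraction, then sum. Reject samples with clearly more ¹³C than labelled acetate loss explains, since stray cells may respire label during storage.

Divide the initial slope by the ¹³C added, then multiply by total acetate (measured ambient plus added) per gram. Report this as a potential rate.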